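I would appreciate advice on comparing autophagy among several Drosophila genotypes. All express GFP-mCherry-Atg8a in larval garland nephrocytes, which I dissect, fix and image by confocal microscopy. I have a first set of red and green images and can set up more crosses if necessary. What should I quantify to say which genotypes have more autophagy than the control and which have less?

In these cells, the useful sign of more autophagy is a loss of overall green fluorescence. The reporter seems to be destroyed too rapidly to give scorable autophagosomes, and the red signal is irregular. Puncta counts can therefore reverse your ranking, and red/green ratios are unreliable.

1. Use the same driver, temperature and number of UAS transgenes throughout, and add neutral, Tor RNAi and Atg5 RNAi controls.
2. Image about five to ten animals per genotype at fixed settings that capture both extremes.
3. Trace entire cells in a consistent plane and record mean GFP minus background.
4. Average within animals by one rule, such as the three brightest representative cells.
5. Calculate relative GFP = animal mean / mean of control animals, and run statistics on animals. Values below one suggest more autophagy, and values above one suggest less.

The evidence is limited and other labs report mixed results, so first confirm that Tor knockdown dims your cells and Atg5 knockdown brightens them. Because synthesis and cell size influence intensity too, support key findings with electron microscopy.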